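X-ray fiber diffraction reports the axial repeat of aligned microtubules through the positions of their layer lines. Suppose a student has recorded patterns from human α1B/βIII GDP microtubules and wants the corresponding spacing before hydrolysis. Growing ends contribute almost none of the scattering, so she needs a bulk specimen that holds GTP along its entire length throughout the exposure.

She should copolymerize about 20% αE254Q with 80% αE254N. Although Q is the gentler catalytic substitution, alone it grows and nucleates too quickly, curves, and shows only about half the mixture's expansion. Layer lines would faithfully record that shortfall. Mixing probably stops one small distortion from repeating throughout the lattice.

Before beam time, she should adjust the ratio until seeded growth matches wild-type speed, keeping Q at or below 30%. Nucleation, stiffness and protofilament number then provide independent checks. The resulting spacing remains an estimate from a mimic.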